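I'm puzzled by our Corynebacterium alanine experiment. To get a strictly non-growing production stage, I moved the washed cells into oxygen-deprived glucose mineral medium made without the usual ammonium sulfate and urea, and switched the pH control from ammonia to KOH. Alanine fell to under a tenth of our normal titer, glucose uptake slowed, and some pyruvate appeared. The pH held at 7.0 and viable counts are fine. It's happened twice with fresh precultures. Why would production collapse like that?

You removed the nitrogen needed to make alanine. Each alanine takes one ammonium to aminate pyruvate, and the ammonium sulfate, urea and ammonia titrant were your whole supply. Alanine formation also reoxidizes NADH under oxygen deprivation, so losing it slows glycolysis and leaves pyruvate to spill out. The little you made probably came from carryover and internal reserves.

Restore the ammonium sulfate and ammonia pH control. Oxygen deprivation without nitrate already essentially stops C. glutamicum growing. If you prefer KOH, feed ammonium separately: every 10 g/L of alanine needs about 112 mM, equivalent to 7.4 g/L ammonium sulfate. Start around 100 mM ammonium and top up to keep it above roughly 50 mM. Ammonia is better for high titers because less salt accumulates.

To confirm, split one batch of washed cells between vessels with and without ammonium sulfate, both on KOH. After a few hours, add ammonium to the starved one. Alanine production and glucose uptake should pick up within hours. If recovery is only partial, return to ammonia titration.

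To show that the stage is non-growing, track dry weight and cell counts, correcting for dilution by base. If you need an additional block, omit phosphate or add chloramphenicol, checking first that the production rate holds.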